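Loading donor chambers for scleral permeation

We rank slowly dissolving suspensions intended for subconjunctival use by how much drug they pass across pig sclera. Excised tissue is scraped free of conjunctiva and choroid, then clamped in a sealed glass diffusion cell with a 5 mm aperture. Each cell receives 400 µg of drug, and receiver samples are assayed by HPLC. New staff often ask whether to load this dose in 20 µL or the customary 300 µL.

Use the customary 300 µL. In a living eye, diluting a particle depot into a wide bleb can reduce retinal delivery, possibly through greater loss to conjunctival blood and lymph. This tissue has neither conjunctiva nor circulation, and the sealed chamber has no needle track to leak through.

1. Inspect the tissue and leak-test the cell, because a defect would masquerade as high permeability.
2. Fill the receiver with warmed, stirred buffer and remove bubbles, which would reduce the working area.
3. Resuspend the particles and load 300 µL into every donor chamber. This keeps the whole aperture wet and makes the cells comparable.
4. Sample on schedule and replace the withdrawn buffer, keeping the receiver below about a tenth of drug solubility so that accumulation does not slow transport.
5. Correct for drug removed in earlier samples and plot cumulative amount per unit area against time. The slope of the linear portion gives the flux used for ranking.
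6. Report the result as tissue permeation. Injection volume for animals needs its own assessment, since the cell omits clearance.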